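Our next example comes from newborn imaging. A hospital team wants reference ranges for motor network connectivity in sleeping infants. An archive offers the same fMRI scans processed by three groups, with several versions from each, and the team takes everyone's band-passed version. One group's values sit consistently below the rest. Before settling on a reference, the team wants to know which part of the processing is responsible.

An archived file can say "band-passed" without ever having been filtered, and comparing written protocols won't reveal that. So get each group's unfiltered version too. For every baby, find the largest absolute difference between versions. Zero tells you the switch did nothing. Then look at spectra, using the scan's repetition time, because real filtering suppresses power beyond the upper cutoff. Finally, recompute the paired gaps in arctanh(r) with everything unfiltered. The change estimates filtering's share. Expect most of a large gap to remain, and test other steps individually to explain it.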